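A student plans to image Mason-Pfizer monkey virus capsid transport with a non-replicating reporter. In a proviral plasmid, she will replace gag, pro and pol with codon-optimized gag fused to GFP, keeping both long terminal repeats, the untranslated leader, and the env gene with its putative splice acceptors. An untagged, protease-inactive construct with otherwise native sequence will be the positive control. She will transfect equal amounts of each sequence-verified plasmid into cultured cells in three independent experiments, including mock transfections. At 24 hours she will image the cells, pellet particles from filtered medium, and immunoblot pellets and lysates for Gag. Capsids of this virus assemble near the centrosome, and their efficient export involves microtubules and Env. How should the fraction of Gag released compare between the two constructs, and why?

Env is made from a spliced RNA, so keeping its gene does not guarantee its expression. The leader preserves the splice donor, but the acceptors are only putative, and a working acceptor needs an upstream branch point and suitable surrounding sequence. Deleting pol changes that neighbourhood, while recoding gag can introduce competing splice sites. Sequence verification would not show whether splicing still works. This matters because export depends on Env, and only the reporter has been altered in this way. Every reporter Gag also carries GFP, which can interfere with capsid assembly.

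The reporter will therefore probably release a smaller fraction of its Gag, calculated as pellet divided by pellet plus lysate, even if its cells are bright. The control should release immature particles efficiently, since budding does not require protease activity.

The size and cause of the shortfall need testing. She should blot the lysates for Env and supply Env from a separate plasmid if it is low. If Env is normal, rescue by untagged Gag would implicate the tag.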